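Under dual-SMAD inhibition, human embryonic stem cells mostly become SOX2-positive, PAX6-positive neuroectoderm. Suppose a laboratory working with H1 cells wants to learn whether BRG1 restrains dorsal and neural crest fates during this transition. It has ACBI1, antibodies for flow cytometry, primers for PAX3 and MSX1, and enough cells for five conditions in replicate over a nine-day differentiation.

Most people would first put ACBI1 into the induction medium, reasoning that rapid degradation makes earlier treatment unnecessary. That schedule can leave crest and dorsal markers at control levels despite nine days of drug. Whether residual BRG1 or slow chromatin change is responsible remains unresolved.

Instead, begin 0.5 µM ACBI1 in pluripotency medium on day −1. Before inducing on day 0, use spare wells to establish that BRG1 is depleted while OCT4 and NANOG persist. Renew compound daily. Assign the five conditions to DMSO, treatment from day −1 to 9, treatment from day 0 to 9, treatment from day −1 to 0, and treatment from day −1 to 3. Each shortened schedule thus changes only one end of the exposure. Confirm BRG1 recovery a day after washout.

On days 6 and 9, measure the transcripts and count NGFR-positive cells lacking both SOX2 and PAX6. Expect crest to be a minority, which PAX6 alone can hide. Washout on day 3 should resemble continuous dosing, whereas pretreatment alone should yield essentially no crest. These expectations rest on one line and protocol, so check them against the continuous arm.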